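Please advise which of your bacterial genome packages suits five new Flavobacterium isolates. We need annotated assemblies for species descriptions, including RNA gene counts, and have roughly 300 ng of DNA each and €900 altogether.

I can't see a provider's package list, but I'd choose Illumina plus nanopore with assembly and annotation, if quoted within your €180 per isolate. Closed genomes give reliable rRNA and tRNA counts, whereas short reads collapse the rRNA operons and may lose tRNAs within them or in tandem arrays, even at high depth.

1. Confirm input requirements first, as 300 ng is tight for both libraries. Ideally, extract 1 µg of unsheared DNA, measured by Qubit.
2. If DNA or money is limiting, choose nanopore alone with a rapid library, at 50 to 100x.
3. Illumina alone is acceptable for species descriptions, provided you report RNA counts as draft values.

Ask for raw reads, completeness and contamination estimates, and whether VAT is included. You'll also need public accessions, ANI and digital DDH against related type strains, and a Sanger 16S matching each assembly. NCBI's PGAP annotation is free on submission.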